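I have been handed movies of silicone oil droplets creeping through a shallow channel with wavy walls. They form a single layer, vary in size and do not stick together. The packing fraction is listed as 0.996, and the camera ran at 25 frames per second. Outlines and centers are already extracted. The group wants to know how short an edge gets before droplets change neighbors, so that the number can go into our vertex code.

First I need to find where contacts actually start their rapid collapse. I'll align many exchanges in time and plot flat length, junction width and junction center separation. The separation at that onset is my cutoff.

My instinct is to multiply shear rate by frame interval and conclude that almost no flat contact survives into the last frame. But slow driving doesn't keep each contact slow. Even without adhesion, a flat stretch about one junction width long can vanish between frames. The mechanism is unknown and the evidence covers just one emulsion system, so I'll ask for other camera and flow speeds to see whether the onset moves.

For the code, I'll write ℓ = α√((1−φ)/ρ), with ρ the droplets per area and φ the packing fraction, remeasured at the equator in each movie. Touching junctions give α ≈ 2.0, which would probably delay yielding. I should be ready for about twice that. I'll scan cutoffs with our size distribution and strain amplitude, keeping ℓ√ρ below 0.3 for reliability, and check whether the one that reproduces our yield elongation agrees with the images.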